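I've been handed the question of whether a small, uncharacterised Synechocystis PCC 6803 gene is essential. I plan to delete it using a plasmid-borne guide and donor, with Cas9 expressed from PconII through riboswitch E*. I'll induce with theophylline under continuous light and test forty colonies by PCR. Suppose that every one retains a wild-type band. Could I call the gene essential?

I'd be treating a failure to remove something as proof that it can't be removed. That only holds if the tool is strong enough to remove something dispensable. An inducible tool with a low ceiling can leave the same remnant whether the target matters or not.

My remnant is the wild-type band. PconII designs are poor editors in this organism, probably because induced Cas9 can't keep up with roughly twenty chromosome copies. The error therefore runs towards calling a dispensable gene essential, and screening more colonies wouldn't separate the explanations. I could only say that this construct hadn't produced a segregated deletion.

I need strong induction with little leak before a negative means much. I'll build Ptrc with its 5′ UTR and constant region, followed by riboswitch B and untagged Cas9, and delete a known dispensable gene in parallel. Both get 0.25 mM theophylline for 10–14 days, with mixed colonies restreaked on inducer. If the control segregates and my target doesn't, essentiality becomes plausible, though I'd still want to show that the same guide gives the deletion when a guide-resistant copy is supplied elsewhere. I'll include PnrsB driving LVA-tagged MazF, so that any mutant can be cured on nickel before I study it.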